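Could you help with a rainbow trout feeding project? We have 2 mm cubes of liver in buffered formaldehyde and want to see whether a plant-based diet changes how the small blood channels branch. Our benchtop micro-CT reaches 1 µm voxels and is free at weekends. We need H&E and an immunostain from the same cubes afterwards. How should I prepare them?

Small voxels won't help unless the channels differ visibly from their surroundings, and a routine scan in wax may leave them buried in noise. Spend your first weekend on one long scan of a narrow, unstained paraffin core, reconstructed with drift correction and phase retrieval. Cellular detail is achievable this way, though experience differs among labs and liver can disappoint. Cut and stain that core, and stay with wax if the scan shows the same channels.

Otherwise, freeze-dry spare cubes so that air supplies the contrast:

1. Acidify with acetic acid, then rinse in PBS followed by ultrapure water.
2. Dehydrate in ethanol, snap-freeze and lyophilise in an ethanol-tolerant machine.
3. Scan dry, held rigidly in a closed, thin-walled tube.
4. Rehydrate and embed in paraffin for H&E and immunostaining.

Skip eosin before scanning, as dried liver doesn't need it. Your cubes may end up about 1.3 mm across, roughly 30% of their volume, with their architecture mostly intact. The slender evidence concerns human liver, so verify structure and antibody binding against routinely processed trout tissue, and record shrinkage for each diet.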